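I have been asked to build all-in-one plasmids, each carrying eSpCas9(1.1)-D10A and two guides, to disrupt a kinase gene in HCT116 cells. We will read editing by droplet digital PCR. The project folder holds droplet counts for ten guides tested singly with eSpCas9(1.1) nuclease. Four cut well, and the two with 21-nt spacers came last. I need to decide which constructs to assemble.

A shortlist of the four best cutters could miss my best construct. Those droplets measured double-strand cutting, and a guide that does this poorly, even an extended or truncated one, can work well in a D10A pair. I won't reject anything on those counts or on length alone. I'll assemble the opposite-strand, PAM-out pairs within roughly 100 bp, giving each guide several partners, including a strong one where possible. Then I'll transfect the nickase constructs in triplicate and rank them by background-subtracted editing divided by transfected fraction. Rescue isn't assured, so the pair measurements will decide.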